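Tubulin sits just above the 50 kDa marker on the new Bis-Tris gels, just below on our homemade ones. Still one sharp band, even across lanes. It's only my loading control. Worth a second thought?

No, that's normal. Prestained markers migrate differently in Bis-Tris and Tris-glycine systems, easily enough to put tubulin on the other side of the 50 kDa band. One sharp, even band is what you want, so carry on. When sizing your target, use the ladder supplier's chart for Bis-Tris with your running buffer (MOPS or MES).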